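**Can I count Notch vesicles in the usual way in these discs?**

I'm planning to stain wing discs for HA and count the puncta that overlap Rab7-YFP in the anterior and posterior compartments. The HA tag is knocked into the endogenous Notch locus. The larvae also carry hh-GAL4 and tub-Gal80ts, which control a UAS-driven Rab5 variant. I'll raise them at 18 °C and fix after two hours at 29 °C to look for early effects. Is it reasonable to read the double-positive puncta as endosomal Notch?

**Best answer**

Yes, that is the right reading. The case in which dots mislead people after a two-hour shift is when the tagged Notch is itself a UAS transgene held off by Gal80ts. Production has then only just started, so the antibody picks out scattered single cells, and their perinuclear puncta are endoplasmic reticulum. Cooling those larvae again lets you follow that new protein outward.

Your tag is in the endogenous gene. Its expression does not wait for GAL4 or for Gal80ts to be inactivated, and cells in both compartments have been making and internalizing tagged Notch all along. The shift controls only your Rab5 variant. You should therefore expect the ordinary widespread Notch pattern, with subapical staining and internal vesicles, and there is no newly labelled batch of Notch to chase.

Go ahead with the fixation you have planned. Use the same thresholds and depth range on each side of the boundary, count HA puncta that overlap Rab7 as late endosomal Notch, and compare posterior with anterior counts per unit area within each disc.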